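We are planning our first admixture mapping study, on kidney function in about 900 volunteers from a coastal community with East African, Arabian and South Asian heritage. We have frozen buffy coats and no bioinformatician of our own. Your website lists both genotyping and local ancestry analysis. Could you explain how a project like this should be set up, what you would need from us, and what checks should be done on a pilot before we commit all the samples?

We would start with a pilot of about 96 samples, including a few duplicates, chosen across families, collection sites and storage ages. Frozen buffy coats usually give ample DNA. A dense multi-ancestry array is the simplest platform, while low-pass sequencing is worth considering if arrays cover local variation poorly.

We would need roughly 200 µl per sample on dry ice, a coded manifest, and ethics approval and consent covering genetics and sample transfer. For analysis, send creatinine, ideally cystatin C and urine albumin, plus age, sex, diabetes, blood pressure, medication and known relationships. Calculate eGFR without a race coefficient.

The pilot should show call rates above 98%, duplicate concordance above 99.5%, and agreement with recorded sex. The crucial check is whether Arabian and South Asian segments can be separated, because these sources are relatively similar and Arabian references are limited. This needs simulated mixtures of known ancestry. If separation is poor, add better references or map African against non-African ancestry.

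Before committing the rest, use the pilot's ancestry proportions to calculate power, since 900 people will reveal only fairly large effects. The final scan should treat eGFR as continuous and adjust for overall ancestry, relatedness and clinical covariates. Agree in advance who will run it, and involve a statistical geneticist as a collaborator now.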